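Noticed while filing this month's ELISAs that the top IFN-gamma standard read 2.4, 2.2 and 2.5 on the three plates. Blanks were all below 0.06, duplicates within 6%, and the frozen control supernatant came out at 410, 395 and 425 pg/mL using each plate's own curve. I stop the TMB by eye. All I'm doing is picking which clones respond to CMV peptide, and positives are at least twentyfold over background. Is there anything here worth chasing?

There's nothing to chase. Top standards of 2.2 to 2.5 are normal when you stop TMB by eye, and each plate's own curve corrects for that, as your control shows by staying within about 4% of 410 pg/mL. With clean blanks, tight duplicates and positives twentyfold over background, your clone calls are safe, so file them and carry on.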